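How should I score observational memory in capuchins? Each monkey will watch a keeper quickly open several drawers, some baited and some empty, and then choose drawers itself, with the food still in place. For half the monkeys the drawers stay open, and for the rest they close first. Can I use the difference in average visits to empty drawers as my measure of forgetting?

**Best answer:** Look at each monkey first. Among adult humans searching grids, roughly one in seven habitually repeats a hidden demonstration exactly, failures and all. Averaging makes that resemble widespread forgetting, although they retained every location. Capuchins may or may not do likewise.

Count a monkey as a copier if it repeats all the keeper's choices on at least half the trials that include an empty drawer. Compare copier proportions across conditions. Their habit could reflect a different aim or limited memory, so show their results separately and also include them in your total.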